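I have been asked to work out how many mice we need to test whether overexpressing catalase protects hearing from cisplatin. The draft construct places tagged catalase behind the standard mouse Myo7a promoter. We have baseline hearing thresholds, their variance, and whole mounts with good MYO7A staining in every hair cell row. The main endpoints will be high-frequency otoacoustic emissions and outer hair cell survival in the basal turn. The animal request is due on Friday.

The natural first move is to choose an effect size and run a power calculation. But that assumes the catalase reaches the cells I am scoring. This promoter follows only the canonical Myo7a isoform, so I should expect strong expression in inner hair cells, weak expression in apical outer hair cells and essentially none in basal ones. Our antibody also detects other isoforms, and the basal signal probably comes from another start site. Both endpoints depend on basal outer hair cells, so no number of mice would make a negative result informative.

I need to replace the promoter first. I will propose CAG, a loxP-flanked stop, tagged catalase and polyA, crossed to Atoh1-Cre, with Cre-only littermates as controls. That choice rests on general practice, so it needs a pilot. At the dosing age, I will image all three turns with identical settings, score inner and outer hair cells separately, and record the tag-positive fraction and tag intensity divided by MYO6. Friday's group sizes will be conditional on confirming basal outer hair cell expression.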